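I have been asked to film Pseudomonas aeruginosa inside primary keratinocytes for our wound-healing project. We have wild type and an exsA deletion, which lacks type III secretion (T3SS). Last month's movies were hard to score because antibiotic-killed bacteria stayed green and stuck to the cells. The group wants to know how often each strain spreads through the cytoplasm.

My instinct is to induce pBAD-GFP in both strains after the antibiotic, so only survivors glow. But that induction can reduce secretion and cytoplasmic spread. The mutant stays in vacuoles anyway, so I could be shrinking the very gap I need to measure.

I will therefore give wild type a T3SS-promoter GFP reporter and keep pBAD-GFP for the mutant, which cannot activate that reporter. I will infect at a multiplicity of 10, switch to 200 µg/mL amikacin with propidium iodide at 3 hours, and bring only the mutant wells to 1% L-arabinose at 3.5 hours. Then I will image hourly from 4 to 20 hours, scoring location in invaded, dye-excluding cells.

My wild-type figures will describe only T3SS-expressing bacteria and will undercount vacuolar ones.

The evidence covers just one background and construct, so I need a pilot first. I will compare wild-type spread under each label, and run a density-normalized gel of proteins secreted in 2 mM EGTA, with and without plasmid and arabinose. Unless both are preserved, the labels stay separate.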